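Co-immunoprecipitation is meant to show which proteins travel together, by catching one and detecting its companions. If an enzyme remodels only the rare complexes that it binds, catching all the complexes buries the effect among unchanged ones. Catching the enzyme isolates the relevant pool.

Reaction-time tests measure learning by how much people slow when a familiar sequence is replaced. Because they soon start adapting, a score for the whole block probably dilutes the first, largest delays. Both measurements merge portions that behave differently.

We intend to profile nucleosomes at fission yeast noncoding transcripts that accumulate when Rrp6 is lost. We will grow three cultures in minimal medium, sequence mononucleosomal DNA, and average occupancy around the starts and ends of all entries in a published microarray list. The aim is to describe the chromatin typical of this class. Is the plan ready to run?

The plan pools every locus under a borrowed label. If some differ, their features will appear weakened and seem universal. Match the parts as follows.

- All complexes, or the whole block, correspond to the full list.
- The bound pool, or the early trials, correspond to any entries with distinctive chromatin.
- Choosing the bait, or the time window, corresponds to sorting entries by an independent test.

In budding yeast, about a fifth of array-listed cryptic unstable transcripts aren't confirmed by RNA-seq. They dominate the list's mild 3′ nucleosome dip, probably through misclassification. For fission yeast this is only a suspicion, and neither the proportion nor the location need carry over, but a subgroup's feature could again be reported as typical.

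Add a membership test before averaging. Obtain replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells in your medium. Start with a sustained twofold rise as confirmation, try nearby cutoffs, and leave faint entries undecided. Plot full, confirmed and unconfirmed sets in unscaled 500 bp windows. These should reveal whether any feature is concentrated in unconfirmed entries, in which case leave it out of your description of the class.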